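# Choosing antibodies to detect α2δ1 in NMDA receptor co-immunoprecipitates

## How can one antibody mislead me?

On reducing blots of precipitates from periaqueductal gray synaptosomes of uninjured male CD1 mice, an antibody against internal α2δ1 residues 527–576 detects the protein with NR2A but largely misses it with NR1 and NR2B. Antibodies against the α2 N terminus and the δ1 chain detect it with all three. The internal antibody alone therefore makes a shared association look NR2A-specific. A good input band cannot exclude this error.

Sugars may block the internal epitope in the NR1- and NR2B-bound pools, but this has not been shown. Alternatively, the antibody may be less sensitive, with only NR2A precipitates holding enough α2δ1 to register.

## How should I probe the precipitates?

Use the N-terminal antibody (residues 1–15, Sigma C5105) on every precipitate instead of relying on the internal one (SAB2107922). This works under either explanation. Probing for δ1 (HPA008621) is a workable confirmation. Reduction separates the chains, so look for α2 near 150 kDa and δ1 as a much smaller band.

One workable preparation starts with about 800 µg of synaptosomal protein in 2 mL of 50 mM Tris-HCl, pH 7.5, 50 mM NaCl and 1% NP-40 with protease and phosphatase inhibitors. Sonicate twice for 10 seconds and solubilize overnight, all at 4 °C. Precipitate each bait alongside control IgG, elute in reducing 2× Laemmli buffer for 10 minutes at 100 °C, and use 12% gels with 0.2 µm PVDF.

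## How do I check a disagreement between antibodies?

Load eluates to equal, unsaturated N-terminal signals, then probe with the internal and δ1 antibodies. If internal signals even out, load more or use the N-terminal antibody. If the gap persists with δ1 present, score by N-terminal and δ1 signals. If δ1 is absent, verify the N-terminal band before calling an association.

If you cannot run this check, score by N-terminal signal above control IgG.

Do not substitute deglycosylation for changing antibodies. PNGase F shifts α2 from about 150 to 100 kDa in both NR2A and NR2B precipitates, but whether it restores the missing signal is not established.

## When is the internal antibody enough?

It is adequate for detecting the NR2A-bound pool in this tissue. Whether the problem extends to other internal α2δ1 antibodies, other tissues or calcium channel partners is not established.

Whenever your conclusion depends on α2δ1 being absent from a precipitate, probe with the N-terminal antibody before reporting selectivity.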